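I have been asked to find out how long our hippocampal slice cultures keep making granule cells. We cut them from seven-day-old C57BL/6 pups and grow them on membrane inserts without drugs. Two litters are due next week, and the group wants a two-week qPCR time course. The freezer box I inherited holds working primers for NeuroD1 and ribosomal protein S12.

I need to order DCX and Hes5 primers. NeuroD1 marks differentiating progenitors in the animal, but its bulk mRNA in cultured slices can sit near baseline for two weeks while granule cell production drops about 90%. I could end up calling these cultures neurogenic when they have nearly stopped.

I'll freeze my baseline straight off the chopper, since much of the loss comes early, then collect on days 1, 3, 7 and 15, with four to six slices per pool. ΔCt is target Ct minus S12 Ct, and percentage of baseline is 100 × 2^−(ΔCt − mean day 0 ΔCt).

Both transcripts should roughly halve by day 3 and later reach 20–30%. That understates the loss of new neurons, so I won't report it as a production rate.

Those expectations rest on limited evidence, so I'll give sister slices BrdU for 48 hours from day 0 or day 7, culture them another 14 days, and count BrdU/Prox1 double-positive cells per dentate area. Any transcript that holds steady while those counts fall gets dropped.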